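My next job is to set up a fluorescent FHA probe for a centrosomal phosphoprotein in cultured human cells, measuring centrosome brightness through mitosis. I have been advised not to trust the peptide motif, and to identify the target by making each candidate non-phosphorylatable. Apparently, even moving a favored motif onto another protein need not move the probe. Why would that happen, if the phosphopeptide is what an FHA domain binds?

My answer is that recruitment in a cell depends on a target's concentration and accessibility as well as on affinity, and the motif is only part of the story. In pneumococcus, the OdhI FHA signal depends on DivIVA. After a motif swap, DivIVA still recruits, more weakly, while phosphorylated MacP recruits nothing detectable. Residues outside the motif contribute there: mutating either side of a predicted contact between a DivIVA helix and an FHA loop lowers recruitment, and mutating both lowers it further.

Whether that contact is why the swap fails is unsettled. DivIVA may just present the most plentiful or exposed phosphothreonine. These are bacterial findings, so for my human cells I'll regard the motif as a clue and any swap as unproven.

Fortunately, the genetic test works under either explanation. I'll change each candidate's phosphoacceptor threonines to alanine at its endogenous locus, check by anti-phosphothreonine blot that the others stay phosphorylated, and image the lines beside parental cells. I expect loss of a dominant site to remove most or all centrosomal signal, and I'll assign the probe to that site.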